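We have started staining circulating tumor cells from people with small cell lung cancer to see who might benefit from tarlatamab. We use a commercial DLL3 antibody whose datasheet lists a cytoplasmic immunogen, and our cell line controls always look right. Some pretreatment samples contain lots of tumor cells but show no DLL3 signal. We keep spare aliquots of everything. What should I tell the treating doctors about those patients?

Tell them "cytoplasmic epitope not detected; tarlatamab binding undetermined," and that this alone should not exclude treatment. Splicing can apparently alter DLL3's tail while leaving the drug's extracellular site intact, and cell lines cannot reveal a patient's splicing. How often this happens is unknown, and the evidence is slim.

Stain a spare aliquot, unpermeabilized, for the extracellular domain. Also amplify and sequence the transcript's tail-encoding region alongside a positive control. Extracellular signal plus altered splicing favors a missed target. If neither domain stains and transcript is scarce, low expression is the likelier explanation.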